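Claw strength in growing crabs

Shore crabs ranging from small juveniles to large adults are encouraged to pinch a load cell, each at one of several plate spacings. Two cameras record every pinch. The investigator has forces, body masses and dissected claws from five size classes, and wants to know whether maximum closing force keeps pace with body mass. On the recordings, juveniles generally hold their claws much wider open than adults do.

A wide opening does not necessarily put a juvenile at a disadvantage. The angle of greatest force can change during growth, so adults may be further from their optimum despite opening less. A common force-angle curve could then boost the wrong animals. Locate the optimum in each size class before estimating peak force.

1. Confirm that each class spans several spacings. Extract the hinge axis, contact point and opening angle θ from the films.

2. Divide each reading by the cosine of the angle between pinch direction and sensor axis. Multiply by contact out-lever over tip out-lever, both perpendicular to the hinge axis, and correct any differences in sensor leverage.

3. Build a model for each class:

   F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

   V is muscle volume, Lopt optimal fibre length and Lo the out-lever. Obtain fibre length L, pennation φ and effective in-lever Li by geometrically rotating the movable finger from its dissected position. Take peak stress σ and shape β from this crab or a close relative.

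4. Use nonlinear least squares to fit the angle at which L equals Lopt, separately by class. Aim for eight or more crabs within about 25% of each dissected specimen's mass. Regress these angles on mass, and pool them only if the data support a common value. This step can decide the direction of the correction.

5. Scale each curve to a maximum of one, giving f(θ, mass). Divide the standardised forces by f and refit log force on log mass. The exponent changes by minus the slope of log f on log mass.

Residuals should now be unrelated to angle, scatter should shrink, and any trend in optimum should survive removing sparse classes. A good fit is not independent validation, since the model assumes full activation, negligible passive force and size-independent σ and β. Evidence for a shifting optimum comes from one ant species, so test its direction by measuring some small and large crabs across their full gape.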